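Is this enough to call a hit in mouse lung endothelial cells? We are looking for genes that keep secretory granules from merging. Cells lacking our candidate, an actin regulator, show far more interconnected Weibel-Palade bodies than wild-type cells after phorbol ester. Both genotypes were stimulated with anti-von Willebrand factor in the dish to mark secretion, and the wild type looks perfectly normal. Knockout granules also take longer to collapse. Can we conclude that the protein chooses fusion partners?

Repeat both genotypes with and without antibody during stimulation before calling it. Apply anti-VWF and 10 nm gold to fixed, unpermeabilised cells, and use serial sections to find what fraction of fused granules touch another. Knockout minus wild type without antibody estimates the gene's effect. Subtract this from the corresponding difference with antibody to estimate the interaction.

Your wild type looks reassuring because antibody does little when expulsion works. In cells that already struggle to expel VWF, tethering it with antibody can multiply cumulative fusion, probably because the stuck cargo holds up clathrin-mediated membrane retrieval. Slow collapse does not rescue your interpretation, since actin disruption by itself leaves granules gaping for minutes without extra merging.

If the phenotype disappears, you have most likely found a gene that helps release cargo. If it remains, the antibody is not the explanation, but defective release or retrieval still could be. The evidence for this interaction is limited and comes from drug treatment, so your four groups are the test of whether it applies to a mouse knockout.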